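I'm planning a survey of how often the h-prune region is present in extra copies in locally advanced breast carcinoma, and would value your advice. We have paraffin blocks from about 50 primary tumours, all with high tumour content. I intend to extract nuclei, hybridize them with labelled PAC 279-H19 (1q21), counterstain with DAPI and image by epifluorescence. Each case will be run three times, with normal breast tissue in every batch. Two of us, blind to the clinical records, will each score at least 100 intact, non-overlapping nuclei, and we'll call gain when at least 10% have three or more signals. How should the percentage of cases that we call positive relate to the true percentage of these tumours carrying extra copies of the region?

Your percentage should be close to the true percentage of these tumours with extra copies of the region, with perhaps a few borderline cases falling on either side.

Interphase FISH counts copies cell by cell, and extracting whole nuclei avoids the signal loss caused by slicing through them in sections. High tumour content means that a gain present in much of the tumour will put far more than 10% of nuclei at three or more signals.

Could spurious spots push a normal case over that line? Split signals, replicated loci and background can all add a spot, but typically in only a few percent of nuclei, particularly if you count closely paired dots as one. At a rough background of 3%, you would expect three such nuclei per hundred, and reaching ten by chance would be rare, let alone in three runs with two blinded scorers. Excluding overlapping nuclei removes another source, and the normal tissue in each batch will reveal a poor hybridization.

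A single probe also cannot distinguish focal amplification from gain of 1q or the whole of chromosome 1. However, all of these put extra copies of the h-prune region in the nucleus, so they are true positives for your question. The distinction would matter only if you claimed selective amplification of the gene.

In the other direction, weak hybridization in old blocks can lose signals, and a very small subclone will fall below the cutoff, but a substantial gain has plenty of margin.

Report the result as the frequency of copy-number gain at the h-prune region. It should describe your series well, and if you generalize to locally advanced breast carcinoma, 50 cases give a 95% interval of roughly 14 percentage points either way when about half are positive.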